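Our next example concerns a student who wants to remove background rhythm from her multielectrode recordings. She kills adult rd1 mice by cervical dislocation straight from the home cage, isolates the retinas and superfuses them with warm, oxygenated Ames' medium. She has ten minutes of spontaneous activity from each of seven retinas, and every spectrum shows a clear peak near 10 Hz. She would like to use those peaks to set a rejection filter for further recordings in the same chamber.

When should we distrust such a peak? In a living rd1 mouse, urethane drags the rhythm down to about 7-8 Hz and makes it much sharper, whereas ketamine/xylazine leaves its frequency near that of isolated retina. But these mice went straight from cage to cervical dislocation, and the bath contains only medium. No anaesthetic ever reached the tissue, so she can take her spectra at face value. She should fit each peak above its background, centre the filter on the median frequency, and widen the median width to cover the variation between retinas.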